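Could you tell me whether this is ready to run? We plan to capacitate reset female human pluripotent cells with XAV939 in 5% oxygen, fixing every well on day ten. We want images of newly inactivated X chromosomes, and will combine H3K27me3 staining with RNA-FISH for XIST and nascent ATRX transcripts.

The familiar objection is that naïve cells also express XIST, but your nascent transcript probe tests silencing directly.

What made me pause was your reliance on one treatment both to establish a state and to deliver it intact at harvest. That can fail when weeks of growth intervene, since whatever sets up a state needn't keep it. For unknown reasons, capacitated cells expanded in XAF medium (XAV939, Activin A and FGF2) can lose XIST by about 50 days despite continued Wnt inhibition, so E8, where it persists, is preferred for expansion.

However, that loss develops after capacitation, and you fix everything on day ten, when roughly nine cells in ten should have an inactive X. Run it as written, and photograph the nuclei where an XIST cloud overlaps an H3K27me3 domain.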